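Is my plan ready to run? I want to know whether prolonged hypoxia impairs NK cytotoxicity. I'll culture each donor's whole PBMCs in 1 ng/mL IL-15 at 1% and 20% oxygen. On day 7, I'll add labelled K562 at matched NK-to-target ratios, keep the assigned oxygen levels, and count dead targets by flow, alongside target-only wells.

A lone measurement after a week invites the question of whether the effect will still be there. Continued growth can wipe out an early contrast, as when stem cells pushed to differentiate in a pooled screen are outgrown before a late harvest. In your cultures, that happens to CD107a and IFN-γ. Both are suppressed on day 3, but by day 7 the first equalises and the second reverses, probably in part because the normoxic controls divide.

To mislead you, though, the difference must fade in the quantity you measure. You are counting dead targets, and killing by enriched NK cells in hypoxia starts to decline by day 3 and remains impaired on day 7, even with normal degranulation, so day 7 is a sound time to test prolonged exposure in your PBMCs. Run it as written. Subtract spontaneous target death at each oxygen level and compare killing within donors.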